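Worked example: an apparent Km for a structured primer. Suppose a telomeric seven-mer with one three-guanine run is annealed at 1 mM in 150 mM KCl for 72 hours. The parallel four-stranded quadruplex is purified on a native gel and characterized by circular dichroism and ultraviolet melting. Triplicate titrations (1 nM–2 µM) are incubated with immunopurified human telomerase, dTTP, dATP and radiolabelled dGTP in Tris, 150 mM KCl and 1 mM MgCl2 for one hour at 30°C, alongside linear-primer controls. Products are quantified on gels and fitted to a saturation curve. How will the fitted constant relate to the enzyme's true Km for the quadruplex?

The fitted constant should be a reasonable estimate of the Km for the quadruplex under these conditions, provided concentration is expressed as quadruplex, with four strands per molecule.

The main thing to consider is whether the primer stays folded. At nanomolar concentrations, separated strands would essentially never reassemble, so any that escaped would remain available as linear primers. To dominate the signal, though, they would have to accumulate appreciably within one hour.

That depends on the dissociation rate. Parallel four-stranded quadruplexes form slowly, which explains the concentrated, three-day annealing, but they also come apart very slowly in potassium well below their apparent melting temperature. Dilution does not accelerate this first-order step. In 150 mM KCl at 30°C, a rough expectation is a lifetime of many hours to days or longer. Gel purification removes strands that never assembled, and the assay maintains the stabilizing potassium. The small amount released should contribute little, particularly as a seven-mer is not an especially tight-binding linear primer. Any opening that occurs after telomerase binds is part of the reaction being measured.

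With primer in excess over enzyme and product accumulating linearly, fit the triplicates to v = Vmax[S]/(Km + [S]). Report the half-saturating concentration as the apparent Km for the quadruplex at these nucleotide concentrations, alongside the value for the linear primer.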